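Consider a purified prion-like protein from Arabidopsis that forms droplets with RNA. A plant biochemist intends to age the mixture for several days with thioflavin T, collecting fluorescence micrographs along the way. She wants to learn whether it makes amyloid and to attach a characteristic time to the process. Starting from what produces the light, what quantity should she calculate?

Thioflavin T emits strongly when its internal rotation is hindered, as happens on amyloid but also in viscous surroundings. A droplet's glow therefore need not measure its fibrils, and it omits any fibrils elsewhere.

It follows that steady droplets cannot exclude amyloid. Purified TIA-1 condensed with single-stranded DNA does form fibrils while its droplets look unchanged. The cause is unknown, and whether plant proteins with RNA do likewise is unestablished.

She therefore needs a signal covering the whole sample. Let F(t) be bulk fluorescence from mixing, minus a dye-and-RNA blank. Fresh droplets contribute to the starting value, F₀. If F rises clearly above the controls, ideally including a variant that condenses without fibrils, and plateaus at Fₚ, define the half-time by

F(t½) = F₀ + (Fₚ − F₀)/2.

This marks half the signal change, which need not be half the protein. Because fluorescence does not show structure, she must also find new fibrils by electron microscopy of aged versus fresh material. She should then report t½ across independent preparations, and use micrographs for timing only if they prove to track it.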